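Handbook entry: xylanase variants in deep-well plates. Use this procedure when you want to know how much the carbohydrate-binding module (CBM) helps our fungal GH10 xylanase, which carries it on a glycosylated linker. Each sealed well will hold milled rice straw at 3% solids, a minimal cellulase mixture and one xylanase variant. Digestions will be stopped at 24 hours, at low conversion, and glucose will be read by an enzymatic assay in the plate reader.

A quick comparison with a CBM-only deletion can make the benefit look roughly four times larger, because the remaining linker handicaps the control. Not all labs get the same result, so build in the check below.

1. Express full-length, linker-bearing and linker-free proteins in one host, to keep their processing comparable.
2. Incubate well below the lowest melting temperature, so unfolding does not distort the ranking. The linker-free form can melt about 5 °C lower. If an incomplete final helix is responsible, a few extra residues may help. Keep them only if stability recovers.
3. Dose replicate wells from 0 to about 60 nmol per gram of glucan, since equal masses would contain unequal numbers of molecules.
4. Use straw throughout, because chromogenic substrates miss the handicap. That makes sense if, as seems likely, the linker clings to straw.
5. Interpolate equal-yield doses D at several targets, with errors, since dose ratios magnify small differences.
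6. Calculate D(linker-free)/D(full-length) for the net benefit and D(linker-bearing)/D(linker-free) for the apparent linker effect.

Keep both truncations on later plates unless they match within error.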